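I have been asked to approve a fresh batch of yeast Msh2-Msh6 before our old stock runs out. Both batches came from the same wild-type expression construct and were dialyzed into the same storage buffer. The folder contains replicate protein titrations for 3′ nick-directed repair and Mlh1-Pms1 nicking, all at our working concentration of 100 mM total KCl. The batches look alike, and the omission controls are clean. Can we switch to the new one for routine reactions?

My first thought is whether equal activity in this buffer could be deceptive. It can be when the question is whether a mutation leaves endonuclease activation intact. An impaired mutant may look normal at 100 mM KCl and fail at 140 mM, so for that question I would want both assays at both totals.

Here, though, the two tubes hold the same wild-type protein. There is no substitution whose effect the buffer could conceal, and I only need to know whether one stock replaces the other under our working conditions. The ordinary batch comparison answers that.

I will subtract the signal without Msh2-Msh6 from each reading and divide the new batch's activity by the old batch's. I will use points on the rising part of each titration, since a plateau says little about active concentration. If the batches agree within our normal replicate scatter, I will release the new one and record the assay conditions on its batch sheet. I see no reason to add a second salt concentration.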